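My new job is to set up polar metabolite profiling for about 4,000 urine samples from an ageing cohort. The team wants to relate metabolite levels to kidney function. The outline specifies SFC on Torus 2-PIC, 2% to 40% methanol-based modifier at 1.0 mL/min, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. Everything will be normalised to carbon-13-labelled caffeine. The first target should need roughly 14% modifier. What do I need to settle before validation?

The denominator worries me most, since it goes into every number I report. I can see why the outline says 2%: it holds caffeine on the column, and make-up is supposed to look after the spray. But caffeine on this column, run this way, gives area RSDs of around 15% while its retention looks perfect. I suspect the spray pulses in all that CO2. I can't assume labelled caffeine in urine behaves identically, so I need to measure it.

My first target needs about 14%, so I'll rewrite the start as 10% today. The promise of tighter areas with no loss of separation has only anecdote behind it, but the edit is nearly free now, and a shorter gradient adds up over 4,000 samples. After validation I'd have to test before touching it.

To see whether it works, I'll spike a caffeine-free urine pool, so that dietary caffeine doesn't swell the UV peak. I'll inject it six times from 2% and six times from 10%, saving both detector traces. Then I'll calculate SD over mean for the areas of the standard and a later UV absorber, probably hippuric acid. If only the standard's MS areas wander, that points me to the MS end. Finally, I'll confirm that they tighten at 10% and that my first few metabolites are still separated.

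If UV wanders too, or 10% changes nothing, I'll go through diluent, injection volume, points per peak and integration. If the scatter is there but those first metabolites need a low start, I'll try a standard eluting among them, labelled if it occurs in urine. I don't know that this would help, so it gets its own replicates.

If 2% proves precise after all, I can keep it. If 10% reduces the scatter and the separation holds, I'll validate at 10%.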